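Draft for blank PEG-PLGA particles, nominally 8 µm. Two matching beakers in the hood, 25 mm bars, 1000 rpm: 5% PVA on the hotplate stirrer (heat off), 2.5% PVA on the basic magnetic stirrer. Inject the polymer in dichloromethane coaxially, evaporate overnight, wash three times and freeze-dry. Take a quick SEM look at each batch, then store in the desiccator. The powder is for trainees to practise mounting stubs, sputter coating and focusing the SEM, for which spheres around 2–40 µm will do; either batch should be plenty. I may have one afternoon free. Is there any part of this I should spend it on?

The two beakers differ in PVA concentration, but they also sit on different stirrers. Matching glassware and bars remove most of the geometric variation, although two dials set to 1000 rpm need not deliver the same speed, and the magnets may hold their bars differently. A hotplate can also run slightly warm from its motor and electronics with the heat off, which would speed the loss of dichloromethane. Any difference in particle size or surface texture could therefore reflect the apparatus as well as the PVA.

That would matter if the batches were meant to establish what PVA concentration does. Here, however, each is judged only on whether it supplies spheres that a trainee can mount, coat and bring into focus. The acceptable range runs from a quarter of the nominal diameter to five times it, and modest differences in stirring or temperature are unlikely to push most of a batch outside that window. Both PVA concentrations are ordinarily sufficient to stabilise such an emulsion. A broad size distribution or some surface pitting would even give trainees more to focus on.

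The batches could also respond differently to the same washing and drying. The 5% preparation may retain more PVA, with some risk of films or clumps, while the 2.5% preparation may contain somewhat larger particles. Three washes should remove most of the free stabiliser, and overnight stirring in the hood should harden droplets of this size. Since the particles are blank, there is no loading or release behaviour for these differences to disturb.

The remaining failures that would matter are gross ones, such as a fused cake or a batch spoiled by a thrown stir bar. The planned SEM look would reveal either before the powder reached a trainee. Because one batch is enough, both would have to fail to hold up the training, and calibrating the stirrers or sizing the particles more carefully would do little to change that chance.

No part of this needs the free afternoon. The draft can be run as written.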